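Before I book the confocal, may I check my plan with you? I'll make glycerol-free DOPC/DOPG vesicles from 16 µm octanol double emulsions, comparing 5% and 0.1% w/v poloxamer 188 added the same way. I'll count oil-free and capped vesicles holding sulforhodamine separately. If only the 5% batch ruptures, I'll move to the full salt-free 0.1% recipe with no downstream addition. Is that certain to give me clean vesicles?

Most people would simply use 5% and watch the oil detach, which can hide wholesale rupture. Since labs get conflicting results at that level, your comparison is the right start.

The full 0.1% recipe works for droplets like yours, but separation can stall, leaving caps for days. Help it finish with more lipid, a higher DOPG proportion or slower confined flow, around 1 mm/s. One minute at 2,000 × g rescues some, though not all, capped samples. Go ahead, and book the confocal once your oil-free count is sufficient.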